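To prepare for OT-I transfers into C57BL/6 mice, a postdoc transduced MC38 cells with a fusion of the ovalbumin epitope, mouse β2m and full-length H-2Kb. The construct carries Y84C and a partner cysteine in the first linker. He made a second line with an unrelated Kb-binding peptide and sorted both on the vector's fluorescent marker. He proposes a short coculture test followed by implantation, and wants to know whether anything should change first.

The construct can stay as it is. Disulfide-trapped single-chain trimers with mouse β2m become a concern when the heavy chain is a hybrid of HLA-A2 α1 and α2 with H-2Kb α3. That combination, like its Y84A counterpart, can go entirely unrecognized by competent T cells. For the hybrid, one starts with human β2m, unaltered tyrosine 84 and H74L, without knowing which of the three is responsible for recognition.

Here, however, the whole heavy chain is H-2Kb, and it has β2m from its own species. This is a well-established mouse trimer, and the trap does its normal job of holding the peptide in place. He should proceed with the ordinary checks.

1. Test the OT-I cells on parental MC38 pulsed with the ovalbumin peptide, using IFN-γ pretreatment if surface Kb is low. This establishes that the effectors work.
2. Stain the engineered cells with an antibody specific for the ovalbumin peptide bound to Kb. The fluorescent marker shows only transduction, and a general Kb antibody would also detect the cells' own molecules.
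3. Measure killing and IFN-γ release against both engineered lines at several effector-to-target ratios. Include undiluted supernatant in the first run so that a weak response is not diluted away.
4. Run T cells of an unrelated specificity alongside them to measure background killing. If he later compares receptors, he should add one that barely binds, because abundant tethered antigen can make poor receptors look effective.
5. Compare engineered and parental tumor growth in mice receiving no T cells. Ovalbumin is foreign to these hosts, so spontaneous control must be distinguished from the effect of treatment.

If recognition is specific and the tumors grow reliably, he can begin the transfers. His conclusions will apply to a peptide displayed directly, since the fusion bypasses antigen processing.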